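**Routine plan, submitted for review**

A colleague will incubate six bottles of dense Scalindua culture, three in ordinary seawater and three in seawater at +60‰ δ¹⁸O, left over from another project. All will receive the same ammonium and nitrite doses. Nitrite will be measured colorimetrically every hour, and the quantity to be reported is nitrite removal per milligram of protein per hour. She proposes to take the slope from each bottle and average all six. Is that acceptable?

Go ahead and average the six rates. The water label matters when oxygen isotope effects are fitted to δ¹⁸O time courses. In dense Scalindua cultures those estimates drift with the label, so graded waters must be fitted separately before pooling is considered.

Here the result comes from nitrite concentrations alone. No isotope ratio or fitted isotope effect enters it, and this trace enrichment is far too small to alter the removal rate. Take each slope over its linear portion, divide by the protein concentration, and report the mean and standard deviation.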